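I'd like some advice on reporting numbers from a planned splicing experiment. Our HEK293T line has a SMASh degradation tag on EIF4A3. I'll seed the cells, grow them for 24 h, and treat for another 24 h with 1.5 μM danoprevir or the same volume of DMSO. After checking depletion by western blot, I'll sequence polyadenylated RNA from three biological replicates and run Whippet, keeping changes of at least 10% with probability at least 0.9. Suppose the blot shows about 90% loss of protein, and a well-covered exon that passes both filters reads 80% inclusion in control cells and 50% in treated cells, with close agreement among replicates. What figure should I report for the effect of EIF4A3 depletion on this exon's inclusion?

I start with 50% minus 80%, a fall of 30 percentage points, and ask whether anything makes that misleading.

Could danoprevir itself cause it? The DMSO comparison doesn't separate the drug from the depletion. However, danoprevir is a selective inhibitor of the viral NS3 protease, and 1.5 μM is an ordinary dose for this tag. It would need to shift this exon by tens of points through an unrelated human target, while 90% of a core exon junction complex protein, with an established role in splicing, is disappearing. I think that is unlikely. Treating untagged cells would confirm it, but I wouldn't discount the number meanwhile.

Then I compare the rates. SMASh removes newly made protein, so existing EIF4A3 has to decay or be diluted. A 90% loss in 24 hours implies an effective half-life of roughly seven hours or less. Typical mRNAs have half-lives of several hours to a day, so some sequenced RNA will predate strong depletion. If, for illustration, a quarter remained at 80% inclusion, the newer RNA would be at 40%. That could make the change in new transcripts larger, but it doesn't invalidate the measurement at 24 hours.

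EIF4A3 also supports nonsense-mediated decay, so if skipping creates a premature stop, stabilisation of that isoform could contribute. I'd check the reading frame before attributing the whole shift to splice-site choice, though the change in inclusion among transcripts is real either way.

I would report ΔPSI = −30 percentage points, from 80% to 50%, in polyadenylated RNA after 24 hours of treatment giving about 90% EIF4A3 depletion, with the replicate spread and Whippet probability. I wouldn't scale it up for the remaining protein or present it as the effect of complete loss.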